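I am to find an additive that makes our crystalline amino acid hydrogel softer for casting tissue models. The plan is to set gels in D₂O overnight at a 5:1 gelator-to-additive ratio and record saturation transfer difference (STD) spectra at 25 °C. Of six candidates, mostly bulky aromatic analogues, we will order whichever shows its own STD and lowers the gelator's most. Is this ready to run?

The ranking treats one signal's loss as another molecule's gain, yet the thing being bound is built from the molecules that bind it. Such an assembly has no fixed number of sites. A newcomer can enlarge it without evicting anything, and a signal that depends on exchange can fade because more molecules are free or, probably, because bound ones leave more slowly.

Here the assembly is the fibre, and my winning candidate might be building itself in. Neither its bulk nor its visible exchange prevents that. I could end up ordering a stiffener.

Gelator STD can fall in stiffer, unchanged and softer gels, so the plan needs measurements of where each component resides. Once intensities plateau, I will take fully relaxed proton spectra against a coaxial standard and calculate the solid fraction as 1 − visible concentration/total concentration. The control gets the same gelator concentration. Then I will look for rigid additive by carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet gels.

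Additive STD with broad CP/MAS peaks and more solid gelator would warn me of stiffening. The candidate I want is more likely to show neither signal while raising dissolved gelator, and I will confirm its softening by rheology before ordering.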